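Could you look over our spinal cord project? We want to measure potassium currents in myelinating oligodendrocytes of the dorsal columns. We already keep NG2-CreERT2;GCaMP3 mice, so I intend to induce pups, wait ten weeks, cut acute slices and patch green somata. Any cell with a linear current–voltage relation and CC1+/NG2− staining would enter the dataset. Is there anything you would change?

I would change how you find the cells. Native GCaMP3 dims with oligodendrocyte maturation, so aiming at green somata will probably give you differentiating cells, which pass both of your criteria. Waiting ten weeks does not fix that. Use a reporter verified to remain bright in mature cells, add biocytin, and include only cells whose processes join sheaths positive for myelin basic protein. The evidence for dimming is limited and comes from cortex, so check your cord by seeing whether anti-GFP reveals myelinating cells that native fluorescence misses.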